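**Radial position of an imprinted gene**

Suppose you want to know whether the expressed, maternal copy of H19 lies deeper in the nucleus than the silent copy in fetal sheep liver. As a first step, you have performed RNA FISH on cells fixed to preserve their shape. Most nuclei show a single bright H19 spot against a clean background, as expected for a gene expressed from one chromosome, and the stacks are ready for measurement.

The natural first move is to call each spot the active allele and measure its depth. However, RNA can form a single compact focus away from both copies of its gene, and with H19 this can be true of most single spots. The evidence is limited to this transcript in one tissue, and being noncoding does not predict the behaviour. Since image quality cannot exclude it, test each transcript in each tissue by sequential RNA–DNA FISH.

1. Hybridize a biotinylated probe to undenatured, 3D-preserved cells. Develop with tyramide, whose deposit withstands denaturation. Include an RNase control and, ideally, a transcript known to stay at its locus.
2. Permeabilize again briefly, denature, and hybridize a DNA probe for H19 in a second colour. Take confocal stacks and keep nuclei showing both alleles.
3. Calculate the distance in micrometres between the centres of each RNA spot and its nearest allele: d = √(Δx² + Δy² + Δz²).
4. Choose a cutoff suited to your resolution. Three z-steps of 0.28 µm suggest about 1 µm. Confirm that the control transcript falls inside it.
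5. Report the distances and the fraction of spots at a locus. Count nuclei with several spots separately. Signals at both loci suggest biallelic expression, while distant extras or beaded trails suggest released RNA.

The decision that follows matters most. If spots consistently adjoin a locus, let the RNA identify the active allele and measure both depths from the DNA signals. If many are remote, give up H19 RNA as a tag, because the closer allele need not have made it. Try nascent RNA from the neighbouring IGF2 gene, validated in the same way. Provided imprinting is independently established in your tissue, it marks the paternal region, leaving the other DNA signal as presumably maternal.

Without the DNA step, report the position of the RNA focus and state that allele position is undetermined.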